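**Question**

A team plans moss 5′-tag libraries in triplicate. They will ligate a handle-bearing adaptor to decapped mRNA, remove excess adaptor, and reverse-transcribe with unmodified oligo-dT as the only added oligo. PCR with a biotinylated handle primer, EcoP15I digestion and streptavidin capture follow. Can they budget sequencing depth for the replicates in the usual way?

**Model answer**

The plan exposes a primer to an enzyme capable of several reactions, and unintended reactions can create products that compete with real ones. In template-switching libraries, plain oligo-dT can yield primer-containing byproducts, perhaps because reverse transcriptase jumps from the primer's end onto the switching oligo. There, both oligos should carry 5′ biotin-TEG.

That route requires a switching oligo in the reaction. This team attaches the handle beforehand by ligation and supplies no such oligo, so there is none to jump onto. They should keep the unmodified primer, allow for ordinary mapping losses, and divide the sequencing evenly among replicates.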